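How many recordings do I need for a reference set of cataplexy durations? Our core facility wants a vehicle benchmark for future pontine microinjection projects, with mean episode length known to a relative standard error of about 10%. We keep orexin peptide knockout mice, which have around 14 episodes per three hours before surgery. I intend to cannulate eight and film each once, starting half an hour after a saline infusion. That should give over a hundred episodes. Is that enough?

A hundred would be about right, but you may collect only five or six. Implanting the pons and infusing shortly before recording can take away some nineteen episodes in twenty. Saline given intraperitoneally leaves the rate near normal, so experience with that route is no guide.

Episode lengths are roughly exponential, making the relative standard error of their mean about 1/√N for N episodes. Your expected yield is 8 × 14 × 0.05 = 5.6, for an error above 40%. Reaching 100 episodes would take about 140 sessions, with half or more containing nothing. Budget also for 2% and 10% of baseline, which mean roughly 360 and 70 sessions.

This expectation rests on slim evidence from receptor knockouts, so check your own line. Film a few mice before implantation, after recovery alone and after saline, then divide 100 by the measured count per saline session. Differences between mice will add uncertainty. Keep preoperative episodes separate from the benchmark, because a handful of saline episodes cannot establish that the two have the same duration.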